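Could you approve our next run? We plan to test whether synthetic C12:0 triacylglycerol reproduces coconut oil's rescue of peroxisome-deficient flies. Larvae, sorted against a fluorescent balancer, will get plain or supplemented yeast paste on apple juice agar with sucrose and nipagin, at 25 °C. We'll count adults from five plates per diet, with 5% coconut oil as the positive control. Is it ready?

Stray heterozygotes are the usual worry in a rescue, but your fluorescent sorting covers that. I'm more concerned that all your animals meet an additive that stresses something already damaged in them. A shared burden needn't cancel out, because a treatment with a small cost of its own may be tolerable alone and harmful on top of it.

Your mutants have impaired mitochondria, nipagin can harm mitochondria, and synthetic triacylglycerols can be mildly toxic. That explanation is untested, but nipagin can hide the synthetic fat's whole benefit while coconut oil still works. You could discard the right ingredient with a perfect positive control in hand.

So pour the agar with and without nipagin. On each, give mutants and healthy larvae plain paste, synthetic fat or coconut oil, keeping dose and delivery fixed. Use at least five fresh plates of 25 first-instar larvae per condition, and record microbial growth. Before rejecting or reformulating the fat, see whether it beats plain paste when both are on nipagin-free agar.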